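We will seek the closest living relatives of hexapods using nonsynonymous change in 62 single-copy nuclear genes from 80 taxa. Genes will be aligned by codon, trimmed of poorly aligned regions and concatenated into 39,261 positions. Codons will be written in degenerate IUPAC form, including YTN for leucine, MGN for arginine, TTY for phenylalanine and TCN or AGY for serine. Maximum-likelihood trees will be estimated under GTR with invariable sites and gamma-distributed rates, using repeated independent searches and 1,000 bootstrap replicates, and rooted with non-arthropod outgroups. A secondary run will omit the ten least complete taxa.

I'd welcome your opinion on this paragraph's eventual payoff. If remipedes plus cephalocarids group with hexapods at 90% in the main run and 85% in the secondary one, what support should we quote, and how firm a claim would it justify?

Let's expand the codes first. YTN covers leucine but also phenylalanine's TTY, while MGN covers arginine but also serine's AGY. Could that overlap manufacture a clade? The likelihood calculation sums over the permitted bases, so we mainly lose the ability to see a few kinds of replacement. To create 90% support, those losses would have to favour one grouping systematically across 62 genes. Most amino acid differences remain visible, so we should expect a small loss of information, with no reason to adjust the bootstrap value.

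Next we have serine, where TCN and AGY remain distinct, allowing some synonymous differences through. Switching between them requires two base changes, often through another amino acid. These changes are much slower than the third-position changes we set out to remove, and are unlikely to bring that noise back on a comparable scale.

Finally, could incomplete taxa be creating the grouping? If so, we would expect it to collapse when they are removed. A move from 90% to 85% is modest and unsurprising after changing the taxon sample.

So we quote 90% bootstrap support from the main analysis and report 85% alongside it as the sensitivity result. Provided remipedes and cephalocarids themselves form a supported clade, we can call them the well-supported sister group of hexapods in this dataset, stable to removal of the least complete taxa. We stop short of calling it settled, since bootstrap support measures consistency under our model and is not the probability that the relationship is true.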